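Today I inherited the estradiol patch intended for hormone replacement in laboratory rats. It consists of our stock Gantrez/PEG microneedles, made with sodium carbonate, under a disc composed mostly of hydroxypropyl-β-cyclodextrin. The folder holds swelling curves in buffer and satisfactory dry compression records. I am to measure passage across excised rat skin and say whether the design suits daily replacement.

Daily replacement only works if yesterday's needles come out. Nothing in this folder tests that, because neither buffer nor a compression rig exposes the gel to a dissolving disc. Concentrated hydroxypropyl-β-cyclodextrin can cause this hydrogel to shed tips by 24 hours. Support for that is slim and comes from pig skin, so I need to check rat skin myself.

I will also make PVA/PVP arrays, which seem to withstand such discs. The aqueous blend is 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid by weight, cast, dried and heated at 130 °C for three hours.

Each gel gets a full day in skin under either the real disc or one with glucose in place of cyclodextrin. I expect glucose to leave the needles whole. Afterwards, I will put each array and its unwiped site under the microscope and record the percentage of needles lacking tips.

Damage confined to cyclodextrin means changing gels. Damage with glucose too sends me back to curing, swelling and handling. Estradiol flux will decide only between intact combinations.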